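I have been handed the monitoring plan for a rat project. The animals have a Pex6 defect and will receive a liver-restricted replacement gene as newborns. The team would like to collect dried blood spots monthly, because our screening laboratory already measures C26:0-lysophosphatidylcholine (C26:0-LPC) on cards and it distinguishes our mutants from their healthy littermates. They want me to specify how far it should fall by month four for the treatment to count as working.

I will recommend setting no required fall in C26:0-LPC and basing success on plasma phytanic and pristanic acids, hepatic C27 bile acid intermediates and total hepatic C26:0.

My reasoning starts with where each pool comes from. The first two acids are dietary, and a corrected liver can clear them. The bile acid intermediates are made and processed in liver. Total hepatic C26:0 sums chains across many lipids, so it can normalize while a minor species stays put. LPC depends on phospholipid synthesis, remodeling and clearance, and my cards will also contain blood cells that we never corrected. Switching to liver LPC would not solve this, since it can remain at untreated levels there too. My working forecast for the cards is therefore a flat line.

I am borrowing from one mouse model followed for 16 weeks, and rats may differ. To check, I will bank plasma and liver from the same animals and compute (untreated − treated) / (untreated − wild type), with confidence intervals, for markers that separate age-matched controls. I will suspect poor correction if histology and the responsive lipids also stay abnormal.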